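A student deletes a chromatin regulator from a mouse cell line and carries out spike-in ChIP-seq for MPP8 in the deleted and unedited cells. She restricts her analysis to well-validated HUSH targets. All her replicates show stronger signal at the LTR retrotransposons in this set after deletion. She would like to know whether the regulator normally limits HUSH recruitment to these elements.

Question 1. Has she shown that more HUSH is recruited?

Answer. No, she has shown only that more MPP8 is bound. MPP8 also occupies chromatin outside HUSH, especially with TRIM28 at LTR elements. A validated target can host both complexes, and neither replication nor spike-ins reveal which one gained.

Question 2. What should she measure and calculate?

Answer. Above all, she needs ChIP-seq for TASOR, the subunit that defines HUSH, in both lines, ideally using an endogenous tag. She should separate unedited-cell peaks with both proteins from those with only MPP8, then divide them by TRIM28 binding, H3K9me3 and repeat family. For every group, she calculates log2(deleted/unedited) from each protein's normalized signal, never pooling LINE-1 with LTR elements.

Question 3. Suppose TASOR declines at her elements, and MPP8 also increases at TRIM28 sites that never had TASOR. What follows?

Answer. HUSH is lost while independent MPP8 binding grows, which reverses her first interpretation. Freed MPP8 might be moving to TRIM28 complexes, but overlapping peaks leave that a hypothesis.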